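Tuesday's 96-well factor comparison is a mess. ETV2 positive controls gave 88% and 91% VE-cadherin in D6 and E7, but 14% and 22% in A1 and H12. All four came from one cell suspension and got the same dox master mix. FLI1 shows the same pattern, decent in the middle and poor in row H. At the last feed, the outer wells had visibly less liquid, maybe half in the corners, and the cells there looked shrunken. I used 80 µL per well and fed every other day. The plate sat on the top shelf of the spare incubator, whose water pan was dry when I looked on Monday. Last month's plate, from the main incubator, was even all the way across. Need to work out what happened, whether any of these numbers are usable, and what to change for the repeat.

This is almost certainly evaporation. With the water pan dry, 80 µL left for two days had little margin, and the outer wells dry fastest. Losing half the volume roughly doubles the osmolality, which explains the shrunken cells and poor conversion. The shared suspension and master mix, the matching FLI1 pattern and last month's even plate all agree.

The 88% and 91% show that the cells, dox and ETV2 construct work, but I wouldn't rank factors from this plate. Exclude the whole perimeter, regardless of result, then map VE-cadherin and cell counts by position to see whether the next ring also suffered. Interior wells can give you a provisional shortlist, although they probably lost some water too. Any factor that sat only on the edge is untested. Don't normalize to the corner controls, because factors may differ in their sensitivity to stress.

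For the repeat, use the main incubator, check its pan and keep the plate away from the door. Put cells in the inner 60 wells with 150 to 200 µL of medium, and fill the outer 36 with 200 µL of sterile PBS or water. Keep cells per well and dox concentration unchanged. Scatter at least three replicates of each factor across the interior, with ETV2 and no-dox controls on every plate. Feeding every other day should then be fine unless the medium yellows. If you need more wells, split the replicates across two plates.

If you have to use the spare, refill the pan, let it equilibrate overnight and check temperature and CO2 independently, since low humidity can skew some CO2 sensors. Then leave a medium-only plate in it for 48 hours and compare corner and center volumes with a pipette. If the corners lose more than about 10%, check the door seal, feed daily and keep the plate in a vented box with a dish of sterile water. Tell anyone else who had cells in there, too.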